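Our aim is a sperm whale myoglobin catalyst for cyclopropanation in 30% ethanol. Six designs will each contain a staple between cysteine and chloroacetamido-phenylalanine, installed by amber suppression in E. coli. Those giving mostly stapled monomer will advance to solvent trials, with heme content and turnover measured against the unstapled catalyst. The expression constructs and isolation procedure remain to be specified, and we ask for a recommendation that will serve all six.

Review: A staple can certainly cost activity, but your turnover comparison will catch that. My concern is the earlier cut, where candidates are eliminated according to the state in which they emerge from purification. Molecules with an unspent linking group can become attached to one another along the way. If the procedure encourages this, the screen partly measures tolerance of the procedure.

The conventional choice here would be a C-terminal His tag and nickel resin, because that selects full-length chains. Yet myoglobins bearing this electrophile can come out of that route as dimers and oligomers, even when the site is good. The observation is qualitative and has no established explanation. It is still enough to warn that a useful catalyst could miss your monomer threshold and never be tested in ethanol.

I recommend specifying untagged genes and cation exchange for all six. Prepare lysates in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, where the mild acidity should also slow thiol reactions. Elute from SP Sepharose with a linear gradient to 500 mM NaCl, and inspect the fractions for amber-truncated products. Give each concentrated pool an overnight incubation near pH 8.5, then transfer it to 50 mM potassium phosphate, pH 7.0. Apply your threshold at that point, using gel densitometry and the 36 Da loss that accompanies closure.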